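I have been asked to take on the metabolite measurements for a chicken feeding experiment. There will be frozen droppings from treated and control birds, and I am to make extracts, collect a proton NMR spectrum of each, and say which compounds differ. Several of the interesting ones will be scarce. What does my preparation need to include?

I should put fecal water from every bird through a 3 kDa filter, washed ten times to clear its glycerol. Both plain fecal water and Bligh–Dyer extracts leave a broad, variable background, likely from large molecules, and my integrals would credit it to those scarce compounds. If I cannot filter everything, I can subtract the baseline and check against filtered aliquots, though flatness won't prove my numbers right. The membrane may also hold back metabolites, so absolute concentrations would need spike recovery. I'll spin 350 μL per sample at 14,000 × g for 30 minutes at 4 °C.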